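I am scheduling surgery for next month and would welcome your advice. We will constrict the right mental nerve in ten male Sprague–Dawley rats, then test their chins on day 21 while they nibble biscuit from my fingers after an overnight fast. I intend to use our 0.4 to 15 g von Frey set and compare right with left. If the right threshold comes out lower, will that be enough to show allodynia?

No, it will not. In rats tested like yours, the uninjured side's threshold rises to about twice the injured side's by three weeks, while the injured side's stays stable. You would see a difference without any fall on the right. Your set also stops too early, since chin thresholds lie near or above 15 g.

Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g filaments. Add a sham group, take three preoperative baselines per side, and retest every few days. Plot the sides separately, and claim allodynia only if the right falls against its own baseline and shams.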